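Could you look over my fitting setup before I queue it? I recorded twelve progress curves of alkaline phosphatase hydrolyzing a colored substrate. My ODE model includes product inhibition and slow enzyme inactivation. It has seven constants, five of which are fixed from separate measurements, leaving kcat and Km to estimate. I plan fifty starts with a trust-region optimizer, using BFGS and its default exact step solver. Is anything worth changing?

Keep the exact solver and run your fifty starts within plausible bounds. With many poorly determined parameters and an approximate Hessian, exact steps usually deliver fewer successes per gradient evaluation than steps confined to the gradient–Newton plane, probably through greater exposure to curvature errors. You estimate only two parameters, so whenever those directions differ, their plane is already your entire search space.

Confirm that several starts agree on the best fit. If you later free the other constants, compare both solvers from shared starts, since reports of the plane's advantage are mixed.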